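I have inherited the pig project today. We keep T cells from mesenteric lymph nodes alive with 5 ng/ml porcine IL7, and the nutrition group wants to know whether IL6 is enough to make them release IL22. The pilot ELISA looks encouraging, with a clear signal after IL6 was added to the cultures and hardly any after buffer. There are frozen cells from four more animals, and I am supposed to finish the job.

That quiet buffer well only tells me that IL7 does little by itself. It could still be boosting IL6, and subtraction would credit the boost to IL6. Such synergy is known from just one mouse line, so pigs need checking.

I will wash each animal's cells and plate buffer, submaximal IL6, IL7, and both. Then I will compare IL6 minus buffer with both minus IL7. A consistently bigger second difference suggests cooperation. Since withdrawal could simply damage cells, I also need IL22 per live cell and a working positive control in each arm.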